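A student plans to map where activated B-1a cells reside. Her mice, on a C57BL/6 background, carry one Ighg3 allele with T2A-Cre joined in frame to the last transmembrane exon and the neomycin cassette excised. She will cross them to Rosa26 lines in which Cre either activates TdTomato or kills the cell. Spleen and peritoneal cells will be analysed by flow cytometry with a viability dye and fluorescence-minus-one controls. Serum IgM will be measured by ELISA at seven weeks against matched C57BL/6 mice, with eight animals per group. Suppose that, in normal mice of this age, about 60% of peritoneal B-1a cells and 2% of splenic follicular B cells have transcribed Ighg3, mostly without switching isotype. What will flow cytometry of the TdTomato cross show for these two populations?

If this experiment gave a misleading map despite clean controls, the likeliest hidden step would lie between transcription of Ighg3 and production of Cre protein. Viability staining and fluorescence-minus-one controls validate the gates, and serum IgM checks antibody output, but none shows that a transcribing cell makes Cre.

T2A works only when a ribosome reads through it in frame. Unswitched cells make germline transcripts, which start at the Iγ3 exon, lack VDJ and encode no complete heavy chain. If these were never translated, only the few IgG3-switched cells would turn red. However, germline transcripts are capped, spliced and polyadenylated, and can include the membrane exons. Initiation at an in-frame AUG within the constant-region sequence would release functional Cre even if the upstream peptide were useless. That is probably inefficient, but a sensitive Rosa26 reporter needs only one recombination event, and long-lived, self-renewing B-1a cells retain and pass on the mark. Translation would therefore have to be very scarce to erase the pattern, although brief transcription, or transcription of only the untagged allele, could cause undercounting.

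The same permanence creates a second risk, which is reading red cells as currently activated. A cell may have been marked weeks earlier in another tissue, or inherited the mark. This leaves the expected percentages intact, since they also describe past transcription, but limits what the map means.

The likeliest result is a large TdTomato-positive fraction of peritoneal B-1a cells, up to roughly 60%, against about 2% or less of follicular B cells, with most red cells still IgM-positive and IgG3-negative. How closely labelling approaches those figures must be measured, so the first litter should be co-stained for both isotypes before the killing cross is interpreted. Abundant red, unswitched cells would support Cre production from germline transcripts, whereas red confined to IgG3-positive cells would mean the allele reports only switching.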